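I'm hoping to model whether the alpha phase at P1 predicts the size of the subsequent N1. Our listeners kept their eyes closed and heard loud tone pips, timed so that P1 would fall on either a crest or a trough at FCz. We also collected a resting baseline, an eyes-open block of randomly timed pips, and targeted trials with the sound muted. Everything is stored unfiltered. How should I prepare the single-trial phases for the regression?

Your outcome, the N1, follows P1 by only a few tens of milliseconds, well within the roughly 200 ms that a zero-phase alpha filter mixes together. Standard filtering would let the outcome leak into its own predictor. It can also make your two conditions look nearly in phase at P1, even when they were properly opposite at onset. Build the predictor from past samples only.

1. Obtain each listener's alpha frequency f from the eyes-closed baseline spectrum, with the 1/f trend removed. Obtain P1 latency L, in seconds, from the randomly timed block.

2. Confirm that the onset targets were (desired P1 phase − 360° × f × L) modulo 360°, with crests at 0°.

3. Apply the endpoint-corrected Hilbert transform, which is the step that matters most. For every trial, cut one raw window ending at onset and another ending at L. Fourier transform each, set negative frequencies to zero and double positive ones. Multiply by the complex response of a causal band-pass covering 0.75f to 1.25f. Transform back and keep the last sample's angle.

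4. Assess targeting at onset by averaging exp(i × (measured − target)), in radians. The angle gives bias and the length gives consistency. Both will look flattering if the same algorithm triggered the pips. Do not exclude listeners because their zero-phase estimates converge at P1.

5. Check that the causal P1 means are roughly opposite, then regress N1 amplitude on the sine and cosine of those phases.

6. Add the average randomly timed response to your muted trials and repeat the analysis with both phase estimators. Convergence there requires no resetting. Any apparent N1 effect there also arises without a changing response, for example because ongoing alpha adds to the measured voltage.

Since causal filters lag, describe your predictor as the phase toward which the prestimulus rhythm was heading. It cannot prove that alpha continued undisturbed.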